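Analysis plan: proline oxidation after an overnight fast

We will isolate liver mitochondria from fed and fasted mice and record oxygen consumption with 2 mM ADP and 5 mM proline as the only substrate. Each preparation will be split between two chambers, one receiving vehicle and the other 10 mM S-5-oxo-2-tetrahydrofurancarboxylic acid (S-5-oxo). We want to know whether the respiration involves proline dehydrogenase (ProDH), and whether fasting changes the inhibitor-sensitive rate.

We will interpret the inhibitor response in the ordinary way. S-5-oxo can mislead when it is used in a tissue where it acts poorly. In mouse kidney mitochondria, it leaves proline respiration essentially intact although ProDH is active, so tetrahydro-2-furoic acid (THFA) is needed there. All our preparations come from mouse liver, where 10 mM S-5-oxo does inhibit respiration on 5 mM proline. The planned inhibitor is therefore suitable.

1. We will take the steady oxygen consumption rate from each chamber, subtract instrument background and divide by mitochondrial protein.
2. For each animal, we will calculate the sensitive rate as the vehicle rate minus the S-5-oxo rate. We will also express it as a fraction of the vehicle rate.
3. We will compare the sensitive rates of fed and fasted mice with Welch's t-test, counting each mouse once, and report the difference with its 95% confidence interval.

A consistent decrease with S-5-oxo will count as evidence that ProDH contributes. Because inhibition may be partial, we will not equate that decrease with total enzyme activity.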